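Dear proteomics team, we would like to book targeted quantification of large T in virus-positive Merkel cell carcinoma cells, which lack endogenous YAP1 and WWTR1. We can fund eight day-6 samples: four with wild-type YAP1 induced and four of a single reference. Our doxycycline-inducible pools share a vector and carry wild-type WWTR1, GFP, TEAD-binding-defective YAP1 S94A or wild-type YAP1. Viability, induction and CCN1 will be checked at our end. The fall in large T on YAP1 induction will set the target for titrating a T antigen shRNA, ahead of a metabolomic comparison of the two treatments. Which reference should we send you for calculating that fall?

The shRNA is meant to reproduce the loss of large T that accompanies YAP1 induction, so that the metabolomics can show how much of YAP1's effect that loss explains. The reference should therefore represent cells that have undergone the same handling without receiving YAP1 activity.

What does that handling do on its own? Six days of doxycycline can affect mitochondrial translation and growth, while transduction, selection and the transactivator can alter expression. Any of these might move large T. With a shared vector and the same doxycycline exposure, however, all three candidate pools account for them, leaving the expressed protein as the deciding factor.

WWTR1 is a paralogue that also activates TEAD. In cells lacking both proteins, it could well lower large T itself and hide much of the fall.

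S94A looks like the closest match, but what does it still do? It retains the WW domains and other interaction surfaces, introducing activities these cells normally lack. If those affect large T, the comparison would yield only the TEAD-dependent portion of the change, and the shRNA would be titrated to the wrong depth. An absent CCN1 response would not exclude this, because CCN1 reports TEAD activity. That contrast is useful for mechanism, whereas your target requires the whole fall.

GFP imposes an expression burden and can stress cells at high levels. Is that enough to disqualify it? Some burden is appropriate, since the YAP1 pool also makes an induced protein, and GFP has no expected specific action on the viral gene. Your viability and induction checks already cover overt toxicity and failed expression, while CCN1 will show whether YAP1 is active. Separate pools could differ slightly at baseline, but pooling averages over integration sites, and neither other reference would remove that risk.

Please send four doxycycline-induced GFP samples alongside the four wild-type YAP1 samples, all at day 6, and we will calculate the fall relative to GFP.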